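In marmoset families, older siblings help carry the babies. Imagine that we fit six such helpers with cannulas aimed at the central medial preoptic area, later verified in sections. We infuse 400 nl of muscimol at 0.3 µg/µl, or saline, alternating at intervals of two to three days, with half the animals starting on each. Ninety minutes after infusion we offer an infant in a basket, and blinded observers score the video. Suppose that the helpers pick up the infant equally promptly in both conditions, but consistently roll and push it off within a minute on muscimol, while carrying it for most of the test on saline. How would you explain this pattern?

Your helpers still collect the infant but won't keep it on, which suggests that retrieval and tolerance of clinging depend on partly separate circuits.

I would first consider carryover between sessions. Each infusion delivers 120 ng, about 1 nmol at 2.6 mM. That should act for several hours, covering your 90-minute test but falling well short of the 48 to 72 hours between sessions. Residual drug would also impair carrying on saline and shrink the difference, whereas your saline animals carry well.

Sedation or weakness is similarly unlikely. Enough to end carrying within a minute should slow pickup, and rolling and pushing are active, directed responses.

Spread matters more for the anatomical claim. The 400 nl alone equals a sphere about 0.9 mm across, and diffusion over 90 minutes could take active drug roughly 1 to 2 mm from the tip. Sections therefore locate the centre of inactivation without defining its edge.

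The likeliest explanation is that activity in the central medial preoptic area, possibly with its immediate neighbours, is needed for helpers to tolerate a clinging infant. Muscimol suppresses that activity through GABA-A receptors, plausibly releasing an aversive response to sustained contact, while approach and retrieval survive this degree of inactivation.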